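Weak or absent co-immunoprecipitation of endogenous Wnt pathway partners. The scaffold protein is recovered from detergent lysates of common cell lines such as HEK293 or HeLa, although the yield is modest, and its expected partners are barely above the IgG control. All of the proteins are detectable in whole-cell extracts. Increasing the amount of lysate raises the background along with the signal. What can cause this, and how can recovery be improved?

The likeliest cause is that the complexes dissociate during lysis and washing. Scaffolds such as AXIN1 are scarce and many of their interactions turn over quickly, so extra lysate mostly adds nonspecific binding. Lyse one 15 cm dish in about 0.5 mL of cold 50 mM Tris pH 7.5, 100 to 150 mM NaCl, 0.3% NP-40 and 10% glycerol, with protease and phosphatase inhibitors. Avoid RIPA and freezing. Incubate 1 to 2 mg of protein with 2 to 4 µg of antibody on magnetic beads for two hours, wash quickly three times, and change tubes before elution to reduce background.

The antibody may also capture poorly or compete with a partner. Try one against a different region, or immunoprecipitate in the opposite direction. Incomplete extraction is the next possibility, since large scaffold assemblies can pellet during clearing. Brief, gentle sonication can help.

Some interactions also depend on pathway state. AXIN1 should bring down GSK3β in resting cells, making this a useful positive control, whereas LRP6 generally requires Wnt3a stimulation for 30 to 60 minutes. Overnight treatment with 1 to 5 µM XAV939 increases AXIN1 and often improves recovery, although it also changes complex assembly.

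To distinguish these causes, blot equivalent fractions of input, pellet and unbound material alongside the eluate. Scaffold in the pellet indicates poor extraction, scaffold left unbound indicates poor capture, and good depletion without partners suggests dissociation or antibody competition. Use a light-chain-specific secondary, because GSK3β runs close to the IgG heavy chain.

If partners remain weak, crosslink intact cells with 0.5 to 1 mM DSP in PBS for 30 minutes at room temperature, quench with 20 to 50 mM Tris, and elute the IP in reducing sample buffer. The fallback is an endogenous tag for nanobody capture, or proximity labeling if the association is too transient to isolate.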